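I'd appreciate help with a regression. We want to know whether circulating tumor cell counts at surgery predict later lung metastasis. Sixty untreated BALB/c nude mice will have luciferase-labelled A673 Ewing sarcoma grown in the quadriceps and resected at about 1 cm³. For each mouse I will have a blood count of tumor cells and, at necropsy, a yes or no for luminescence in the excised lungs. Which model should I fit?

Logistic regression will do, but change the outcome column first. In BALB/c nudes with A673 tumors in muscle, luminescence fails to detect the microscopic lung metastases that tissue sections show in about half of untreated animals. A mouse with a high blood count and affected lungs could enter your table as a "no," making a good predictor look useless.

1. Verify that the cells are luminescent before injecting them.
2. After imaging, fix all lungs, including dark ones that look normal. Have hematoxylin and eosin sections read by someone who hasn't seen the blood counts.
3. Tabulate light against slides for the first ten or so mice. Not every lab sees the same discrepancy, and this shows how large yours is. Cut more sections if a glowing lung reads negative or if no lung reads positive.
4. Code each mouse as 1 if its sections contain tumor and 0 otherwise.

Then fit log[p/(1−p)] = α + β log(count + 1), where p is the probability of metastasis on sections, and report β with its confidence interval.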